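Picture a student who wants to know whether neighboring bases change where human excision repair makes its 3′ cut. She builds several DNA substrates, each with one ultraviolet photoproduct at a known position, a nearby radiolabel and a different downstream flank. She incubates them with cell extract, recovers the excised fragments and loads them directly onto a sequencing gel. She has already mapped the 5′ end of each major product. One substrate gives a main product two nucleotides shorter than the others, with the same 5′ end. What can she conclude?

You may remember a reason to be wary of short excision products. In sequencing libraries amplified with KAPA HiFi, a fragment that missed its 3′ adapter can be copied when the primer settles on insert bases resembling that adapter. Software then trims those bases, and the cut seems closer to the damage than it was. That is why, with those libraries, we examine the genomic flank at each read length.

But think about what happened to her molecules. They went from the repair reaction to the gel. Nothing was amplified and nothing was trimmed by software, so the band reflects a physical fragment. She has no reason to exclude a substrate because its flank happens to resemble somebody's adapter, and she can read the gel in the ordinary way.

First, she checks that an undamaged substrate gives no corresponding bands, which tells her the products depend on the lesion. Second, she sizes each product against markers, allowing for the effects of terminal phosphates and the photoproduct on mobility. Third, she calculates the position of the last nucleotide as the position of the first, plus the length, minus one. The inferred incision lies just beyond it. Fourth, she counts from the lesion to that position. Finally, she measures each band as a fraction of all excision products in its lane and compares those distributions across replicate reactions. She uses early time points, as anyone working with extracts would, to limit degradation after excision.

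With the same 5′ end and two fewer nucleotides, her product ends two nucleotides nearer the lesion on the 3′ side. If that holds in early samples and across replicates, she can report that this flank shifts the 3′ incision in her assay. A general rule about sequence preference would take more substrates.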